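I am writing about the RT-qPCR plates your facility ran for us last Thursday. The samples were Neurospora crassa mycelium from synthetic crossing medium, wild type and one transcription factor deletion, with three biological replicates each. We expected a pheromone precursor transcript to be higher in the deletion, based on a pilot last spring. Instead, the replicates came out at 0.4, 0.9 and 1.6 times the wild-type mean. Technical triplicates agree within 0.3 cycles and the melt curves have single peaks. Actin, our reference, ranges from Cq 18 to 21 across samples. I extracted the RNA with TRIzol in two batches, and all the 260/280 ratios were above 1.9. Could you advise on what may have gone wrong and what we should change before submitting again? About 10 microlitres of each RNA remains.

My best bet is variation between cultures, since pheromone transcripts depend strongly on development and time of day. The PCR looks sound, and these data show no increase, so the pilot may have misled.

1. Match mating type, inoculum, culture age, lighting and harvest time, ideally with five or six replicates.
2. Check whether actin Cq tracks extraction batch, as three cycles means roughly eightfold. Use 2 to 3 microlitres to check integrity and 260/230. If degraded or contaminated, extract afresh in one batch with column cleanup.
3. Add a second reference, such as beta-tubulin, because actin can vary with development.

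Before regrowing, DNase-treat the remaining RNA, if intact, and reverse transcribe equal amounts together, including no-RT controls. If the references tighten but the target still scatters, the variation is biological.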